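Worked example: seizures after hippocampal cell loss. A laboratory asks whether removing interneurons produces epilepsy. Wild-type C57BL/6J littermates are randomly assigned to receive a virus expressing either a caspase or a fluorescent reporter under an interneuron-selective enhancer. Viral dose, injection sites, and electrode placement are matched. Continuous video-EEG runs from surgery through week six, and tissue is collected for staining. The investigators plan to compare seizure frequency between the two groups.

Begin by asking whether anything besides treatment distinguishes the groups. Trouble arises when a driver allele determines which animals lose cells. Vgat-FlpO heterozygotes, for example, can seize after injection and implantation without ablation, although the evidence is limited and the cause uncertain. Comparing them with noncarriers mixes ablation with inherited susceptibility, so such experiments need unablated carriers and a pre-ablation baseline.

Here every mouse is wild type, and random assignment determines which loses cells. There is no driver allele to control for, and the planned comparison is appropriate. Proceed as follows.

1. Define a seizure before opening the files. Score the EEG blind to treatment, using video to reject grooming and movement artifacts.

2. Confirm targeting and interneuron loss in the stained tissue. Apply exclusion rules set in advance, without reference to seizure counts.

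3. Divide each mouse's seizure count by its days of usable recording. Do this for each week, so that an early cluster is not mistaken for a lasting condition. Report deaths and lost implants by group.

4. Estimate the effect as the mean rate in caspase mice minus the mean rate in reporter mice. The reporter group accounts for seizures caused by injection, viral exposure, and electrodes.

5. Attach a confidence interval, treating the mouse as the experimental unit. Resampling whole animals keeps each mouse's repeated measurements together. Plot individual rates as well, since a few animals may contribute most events.

6. Examine whether spontaneous seizures recur in the later weeks. Events confined to the period of acute cell death do not by themselves establish epilepsy.

A persistent excess in the caspase group supports the conclusion that the ablation treatment produced epilepsy, provided the reporter mice remain essentially seizure-free. Prolonged early seizures may have contributed to the later ones, so describe the full time course. No additional genotype control is required.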